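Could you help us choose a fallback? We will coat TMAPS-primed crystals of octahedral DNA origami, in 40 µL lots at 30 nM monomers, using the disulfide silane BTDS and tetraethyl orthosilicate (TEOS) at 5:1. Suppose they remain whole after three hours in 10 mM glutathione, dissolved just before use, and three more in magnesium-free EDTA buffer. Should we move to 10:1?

Oxidised glutathione would be most people's suspect, but yours will be fresh. I would look at having two building blocks of unequal speed in the same pot. The faster can probably establish a framework early, leaving the slower little influence however plentiful it is.

TEOS would supply that framework here, and reduction can't break it. It can dominate while outnumbered five to one, so 10:1 might fail too, and persuade you that BTDS is useless. That ratio is untested, and other groups' experience with mixtures varies.

Try no TEOS at all, with enough BTDS to make up for its sluggishness. After priming at 4°C, add 1.9 µL neat, bring to room temperature in steps over eight hours, and shake overnight. Run your test on this and the blend, with and without glutathione. Electron microscopy should show the BTDS-only crystals disassembling only if reduced. If unreduced ones collapse too, increase the dose and coating time.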